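This method is for measuring maximum transduction current in malformed hair bundles with a fluid jet. In immature Gipc3-knockout mouse inner hair cells, whose bundles have extra rows of thick, crowded stereocilia, the usual sinusoid underestimates the current a cell can produce. The apparent maximum resembles that of controls, yet the same sinusoid evokes more after an excitatory offset step. These bundles can move poorly in the jet, and driving them harder can separate the rows and cause loss of current.

A safe sinusoid probably deflects the bundle too little to open all its working channels. The added current may come from the extra rows, or the step may alter adaptation or bundle mechanics so that the ordinary rows respond more.

In these cells, deliver a sinusoidal burst, a step toward the tallest row, and an identical second burst, treating controls the same way. This raises the current in the mutant cells, and can do so without damage. One workable setup uses three cycles at 40 Hz from a 10–15 µm tip placed 1–3 µm from the bundle, with the drive raised until the response peaks flatten but kept short of separating the rows. For the step, try starting small and increasing it until the second response stops growing, watching the bundle throughout.

Report the current from both bursts. One way to express the gain is to divide the average second-burst response by the average first-burst response and compare this ratio between genotypes. Interleave paired bursts without the step to separate its effect from that of repetition, and repeat a small stimulus before and after to detect lasting change. Discard sweeps recorded after rows separate, and report responses whose peaks never flatten as lower bounds.

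The gain is established for inner hair cells of this mutant at about postnatal day 10. For other malformed bundles, other hair cell types or mature cells, keep the drive moderate and include a few sweeps with and without the step, which costs little. Before building a whole experiment around it in those cells, check that the gain depends on the step and that the bundle recovers.

The sinusoid alone is appropriate when the response peaks flatten at a safe drive and a step adds nothing. With a malformed bundle, default to adding the step rather than turning up the jet, and report both currents.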